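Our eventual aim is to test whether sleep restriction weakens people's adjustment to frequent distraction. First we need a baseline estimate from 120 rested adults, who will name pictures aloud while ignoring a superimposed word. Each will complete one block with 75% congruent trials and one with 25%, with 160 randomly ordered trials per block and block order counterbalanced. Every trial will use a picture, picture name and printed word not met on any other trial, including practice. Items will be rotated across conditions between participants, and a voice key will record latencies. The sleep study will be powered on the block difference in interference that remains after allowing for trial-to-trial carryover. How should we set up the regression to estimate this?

Your effect is the extra interference in the mostly congruent block, so consider what else could produce that difference. Learning particular word and response pairings cannot, because nothing repeats, and repetition priming is largely removed for the same reason. A voice key responds to sound level, so initial phonemes shift latencies, but item rotation and picture effects should handle that. Counterbalancing keeps practice from being confounded with block type.

Carryover is built in, though. Incongruent predecessors are three times as common in one block, and interference often shrinks after them. Previous congruency must therefore interact with current congruency, since its main effect alone would not remove this.

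Latency also reflects when someone is prepared to speak. A run of quick responses can set a tempo that especially speeds easy trials, mimicking a change in attention. Previous latency, also interacting with current congruency, gives a partial allowance for that. It may absorb some real adjustment, but your target is explicitly what survives carryover.

The scale matters as well. It is tempting to take reciprocals or logarithms to tidy the residuals, but these compress slow responses. The mostly incongruent block may have a different overall pace, so transformation can change or hide the very interaction you want. That will matter more when sleep restriction slows everyone. Skew can be handled through the error distribution while keeping effects in milliseconds.

I would fit a gamma mixed model with an identity link to untransformed correct latencies, excluding voice key failures, block openers and trials following errors or failures. Include current congruency and its interactions with block type, previous congruency and previous latency, all their main effects, and block order and trial position. Use centred contrasts, and centre previous latency within participants across both blocks. Give participants and pictures random intercepts and congruency slopes, with participant slopes also for block and congruency by block. Power the sleep study by simulation from that interaction and its variance, using the lower end of its confidence interval as a precaution. I am fairly confident in this model, though one preceding trial cannot capture all slower changes in tempo.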